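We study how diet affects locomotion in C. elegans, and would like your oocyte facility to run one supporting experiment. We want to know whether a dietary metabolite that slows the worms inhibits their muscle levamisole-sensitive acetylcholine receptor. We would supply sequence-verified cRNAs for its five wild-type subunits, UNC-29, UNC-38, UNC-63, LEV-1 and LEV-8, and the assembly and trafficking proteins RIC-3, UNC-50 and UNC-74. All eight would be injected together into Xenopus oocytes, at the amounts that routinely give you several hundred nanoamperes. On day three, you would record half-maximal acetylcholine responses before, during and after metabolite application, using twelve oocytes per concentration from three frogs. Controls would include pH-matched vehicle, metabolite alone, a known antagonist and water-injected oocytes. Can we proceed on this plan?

The plan depends on a smaller acetylcholine current meaning that the intended receptor has been inhibited. One way for that to fail would be poor or incorrect assembly. However, these five subunits and three accessory proteins are the known requirements for reconstituting this receptor, the sequences are verified, and the same amounts routinely give several hundred nanoamperes. Incomplete combinations generally express very poorly, so they are unlikely to account for such currents.

Desensitisation or rundown could imitate inhibition, but vehicle applications and responses after washout would expose either. Acidification is covered by the matched pH. A current evoked by the metabolite itself would appear when it is applied alone, and native acetylcholine responses would appear in water-injected cells. Three frogs guard against an unusual batch. A false negative is also unlikely for an acute effect, because half-maximal acetylcholine leaves room to see competitive or noncompetitive inhibition, and the known antagonist shows that block is detectable.

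The strongest remaining alternative is that part of the response flows through another channel. It is established knowledge of this system that the receptor passes calcium and that Xenopus oocytes contain calcium-activated chloride channels. A metabolite that blocked those channels could reversibly shrink the response while doing nothing alone or in water-injected cells. None of the listed controls would distinguish that from receptor inhibition. Nothing stated suggests that the metabolite has such activity, so receptor block would remain the likelier explanation of a positive result, but the ambiguity is cheap to remove and the facility's routine conditions may already do so.

Whether inhibition actually causes the slowing in worms is a wider question. This supporting experiment asks only whether the receptor is inhibited, and twelve oocytes per concentration, each serving as its own baseline, should answer that well.

The work can proceed with good confidence, using the proposed injections, replication and controls. Recordings should be made with the secondary chloride current suppressed, by loading the oocytes with the calcium chelator BAPTA-AM if an equivalent step is not already standard.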